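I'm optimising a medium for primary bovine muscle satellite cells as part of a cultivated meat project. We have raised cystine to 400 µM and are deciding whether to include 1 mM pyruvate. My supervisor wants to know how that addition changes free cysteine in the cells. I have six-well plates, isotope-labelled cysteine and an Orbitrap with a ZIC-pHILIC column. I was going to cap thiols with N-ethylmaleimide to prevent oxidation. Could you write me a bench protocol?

Your key samples must be extracted without N-ethylmaleimide (NEM). Pyruvate parks cysteine in a reversible adduct, 2MTDC, and capping retrieves it, so you could miss the whole effect. Follow 1DC and 3GC instead. These are lasting conjugates that free cysteine makes with triose phosphates before harvest.

1. For each medium, seed separate wells for plain extraction, capped extraction and cell volume.
2. Incubate 2.5 mM labelled cysteine for an hour at 37°C with 1 mM dihydroxyacetone phosphate for the 1DC standard, and separately with 1 mM glyceraldehyde-3-phosphate for 3GC. Stop each with ten volumes of capping solvent (80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7).
3. On ice, rinse wells twice with ice-cold saline. Scrape into 500 µL of plain 80% methanol, or capping solvent for total available cysteine.
4. Spin for five minutes at 17,000 × g and 4°C. Dry 350 µL of supernatant under vacuum.
5. Redissolve in 40 µL of 80% methanol per µL of cell volume, vortex and respin. Set some aside for 2MTDC, as your standards contain NEM, then spike the remainder equally.
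6. Under alkaline HILIC conditions, record the conjugates at [M+H]⁺ 194.0482, 2MTDC at [M−H]⁻ 190.0180 and Cys–NEM at [M+H]⁺ 247.0747. Expect 1DC just before 3GC. Match retention and fragments to the standards to exclude carboxyethylcysteine.
7. Divide conjugate areas by standard areas, and scale to the pyruvate-free medium.

You can infer sequestration if both conjugates drop, 2MTDC climbs and Cys–NEM does not decline. Before doing so, make sure pyruvate has not shifted triose phosphates or the release of conjugates into the medium.

The evidence is thin and comes from cancer cells, so test whether your signals increase over 50–800 µM cystine and decrease with 0.5 µM erastin. Tell your supervisor that the readout is relative and may miss brief changes.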